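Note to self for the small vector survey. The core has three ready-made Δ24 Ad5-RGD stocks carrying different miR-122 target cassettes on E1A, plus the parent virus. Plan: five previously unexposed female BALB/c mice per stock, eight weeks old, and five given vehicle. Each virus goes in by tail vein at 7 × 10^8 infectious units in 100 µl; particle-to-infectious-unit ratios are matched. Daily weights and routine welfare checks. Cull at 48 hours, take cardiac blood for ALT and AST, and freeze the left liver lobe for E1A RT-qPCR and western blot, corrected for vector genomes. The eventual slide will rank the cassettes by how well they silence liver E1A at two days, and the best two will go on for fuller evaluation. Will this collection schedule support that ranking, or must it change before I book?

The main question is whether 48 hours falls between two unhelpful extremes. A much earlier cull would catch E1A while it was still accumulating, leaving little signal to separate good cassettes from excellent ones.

A much later cull would let adaptive immunity remove infected hepatocytes, which could be mistaken for silencing. Two days avoids both problems. Intravenous Ad5 reaches the liver within minutes, E1A transcription begins within hours, miR-122 is already abundant, and previously unexposed mice need longer to mount that response.

What else could differ between groups and pass for a cassette effect? Delivery varies between injections, but expression is corrected for vector genomes. Incoming particles can injure the liver, but the stocks share a capsid, dose and particle ratio, so that burden is the same for every cassette. Daily weights and welfare checks cover an unexpected reaction.

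A single terminal bleed could miss an enzyme rise that came earlier or later, so normal ALT and AST would not establish that a vector is safe. The slide makes no such claim, however. It ranks liver E1A at two days, and both RNA and protein are measured at exactly that time. Safety belongs to the fuller evaluation.

The best cassettes might push E1A protein below detection, but RT-qPCR is more sensitive, and a tie between the top two would not change which go forward. The schedule supports this narrow ranking, so book the 48 hour collection as planned.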